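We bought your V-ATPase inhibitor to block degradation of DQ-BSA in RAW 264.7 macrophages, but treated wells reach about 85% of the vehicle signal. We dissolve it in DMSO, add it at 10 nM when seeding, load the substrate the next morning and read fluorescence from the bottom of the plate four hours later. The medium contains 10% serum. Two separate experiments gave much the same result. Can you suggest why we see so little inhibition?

The most likely explanation is that 10 nM added the day before is not giving a full block during the assay. We suggest letting the cells attach overnight without inhibitor, pretreating for one hour, and keeping it present throughout DQ-BSA loading and readout. Assuming you have bafilomycin A1 or concanamycin A, start at 100 nM. For another compound, scale to its reported cellular potency.

These are the causes we would consider, in order:

1. The exposure is too low. A 10 nM dose can be marginal in macrophages, and overnight incubation allows losses and cellular compensation. Loading the substrate in fresh medium without inhibitor would weaken the block further. Test 10, 30, 100 and 300 nM with freshly diluted compound and matched DMSO, ideally at 0.1% or below.

2. Background is hiding the inhibition. A bottom read includes fluorescence from the medium, cells and extracellular substrate. Use 10 µg/mL DQ-BSA, wash twice, and read in phenol red-free buffer containing inhibitor. Include wells with cells but no substrate, and substrate but no cells, to establish your background. Normalize to a nuclear stain, since cell loss alone could explain a 15% drop.

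3. The stock has lost activity. Keep single-use DMSO aliquots at −20 °C, protected from light, and do not store dilutions in medium.

The quickest way to separate these is to add LysoTracker to spare wells for the final 30 minutes, comparing your current schedule with the fresh 100 nM treatment. Include 20 mM ammonium chloride as an independent control in both assays. If only the new treatment removes the staining, exposure was the problem. If staining disappears but the DQ-BSA signal stays high, suspect background and check by microscopy or flow cytometry. You can keep the 10% serum for this test.

If ammonium chloride works but a fresh inhibitor stock does nothing at 300 nM, please send us the lot number and your plate data so we can investigate the material.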